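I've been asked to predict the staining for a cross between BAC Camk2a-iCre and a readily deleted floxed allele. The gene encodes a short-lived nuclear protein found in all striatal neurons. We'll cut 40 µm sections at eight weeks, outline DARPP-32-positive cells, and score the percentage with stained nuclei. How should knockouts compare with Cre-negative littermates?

I'm leaning on a driver's advertised range, while the gene is expressed beyond it. Even brief Cre expression deletes for good, so cells outside that range can lose the protein too. This line does recombine in roughly 80% of striatal cholinergic interneurons, and a protein largely confined to them can vanish from 80–90% of the nuclei that normally carry it, though the cells survive.

To upset my prediction, however, those interneurons would have to enter the count. DARPP-32 marks medium spiny neurons, so cholinergic cells fall outside both my numerator and my denominator, whatever happens to their gene.

I'll predict that most outlined cells lose their nuclear stain in knockouts, and score matched sections as planned.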